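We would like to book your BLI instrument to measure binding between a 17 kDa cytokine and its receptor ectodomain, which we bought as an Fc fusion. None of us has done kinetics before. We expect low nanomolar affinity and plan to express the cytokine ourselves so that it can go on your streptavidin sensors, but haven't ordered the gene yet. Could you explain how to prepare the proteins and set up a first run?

I'd capture the receptor on anti-human Fc or Protein A sensors and keep the cytokine in solution. Fc fusions are dimeric, so they can bridge cytokines on streptavidin and look misleadingly tight.

1. Order the gene with His and Avi tags on the end away from the binding site, keeping streptavidin an option. Use mammalian expression if folding or glycosylation requires it.
2. Purify by nickel and size exclusion. Bring about 100 µg of cytokine and 25 µg of receptor.
3. Dilute everything in PBS with 0.1% BSA and 0.02% Tween 20, allowing 200 µL per well. Soak sensors for ten minutes.
4. At 25°C and 1,000 rpm, load receptor at 5 µg/mL to about 1 nm.
5. Record a two-minute baseline, five-minute association and fifteen-minute dissociation, using twofold dilutions from 50 to about 0.8 nM.
6. Include a loaded sensor in buffer for drift subtraction and an unloaded sensor in 50 nM cytokine to check sticking.
7. Fit globally to a 1:1 model, extending dissociation if the signal falls less than 5%.

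If the signal is too small, biotinylate the AviTag with BirA, desalt, and load onto streptavidin against monomeric receptor. That is also the better arrangement if your cytokine is a dimer or trimer, so check before ordering sensors.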